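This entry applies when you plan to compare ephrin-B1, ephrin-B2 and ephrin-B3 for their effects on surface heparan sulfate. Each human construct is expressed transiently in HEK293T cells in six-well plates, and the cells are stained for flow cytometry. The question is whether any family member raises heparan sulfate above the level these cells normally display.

1. Transfect all constructs and the mock with Lipofectamine. Polyethylenimine (PEI) lowers heparan sulfate staining in these cells, so ephrin-B1 can beat its PEI-matched relatives without exceeding normal.
2. Keep an untreated well, because it defines normal.
3. Measure expression in separate wells, so that poor delivery is not mistaken for inactivity.
4. Detect surface chains with 10E4 (10 μg/mL, 30 minutes, 4 °C) and FITC anti-mouse IgM, using secondary-only tubes for background.
5. Record an ephrin as raising heparan sulfate only when it exceeds mock without PEI.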